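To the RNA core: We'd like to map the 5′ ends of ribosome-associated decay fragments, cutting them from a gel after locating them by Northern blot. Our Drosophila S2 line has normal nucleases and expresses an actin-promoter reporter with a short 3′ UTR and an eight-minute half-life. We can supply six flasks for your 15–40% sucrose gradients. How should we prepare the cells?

Thanks for the details. You're after something that exists only briefly, in a system that keeps making its precursor. Under constant supply, unprocessed material stays plentiful while the partly processed forms vanish almost as they arise. Your actin promoter provides that supply, so a direct harvest would give a heavy full-length band and perhaps too faint a trace below it to tell you where to cut. You could spend much of your mapping effort on contaminating intact RNA.

You can shift the balance without touching the nucleases or the construct, by halting transcription for roughly one half-life and then locking the ribosomes in place. Existing messages move into decay, and nothing replaces them.

Add actinomycin D to 5 µg/mL twenty minutes before harvest. Ten minutes before harvest, add emetine to 100 µg/mL, leaving the first drug in. Lyse in hypotonic buffer with 0.2% Triton X-100 and bring us the cleared extract. We can't promise a particular enrichment, so use three flasks to compare this schedule, a shorter gap and emetine alone. Then treat the other three in whichever way makes the fragments stand out best while leaving enough to recover.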